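A barrier that slows molecules can make a sound method give a misleading answer. A reagent aimed at the inner face of a membrane transporter may block binding only partly, suggesting that the modified protein still works. In fact, too little reagent gets inside, and enough detergent makes the inhibition complete.

Similarly, probes applied to whole mouse embryos can miss faint RNA in dense facial tissue, so a gene seems to switch on late. Frozen sections reveal it earlier, possibly through better access. Both methods quietly depend on unhindered movement.

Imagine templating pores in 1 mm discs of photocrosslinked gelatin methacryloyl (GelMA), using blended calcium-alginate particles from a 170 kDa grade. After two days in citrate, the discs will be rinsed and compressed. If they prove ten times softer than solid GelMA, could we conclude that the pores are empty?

We could not, because this method also depends on passage through a barrier. GelMA corresponds to the membrane or tissue, although the molecules must now get out. Citrate frees alginate from calcium, yet long chains can linger for two days, probably restrained by the network. Partly leached gels are similarly soft, so removal would be overestimated.

The remedy here is to shrink the molecule. Stirring 20 mg/mL alginate at 80 °C for three days, before dialysis and particle making, yields roughly 16 kDa chains that can clear within 48 hours. Laboratories disagree on the outcome, so compare heated and unheated fluorescent alginate, imaging the disc centers before and after leaching.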